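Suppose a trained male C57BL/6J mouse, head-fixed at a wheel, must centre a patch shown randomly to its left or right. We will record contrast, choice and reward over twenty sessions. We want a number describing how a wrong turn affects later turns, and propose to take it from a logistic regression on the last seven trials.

A quick reading would credit errors with causing repetition that side bias alone can produce.

Assume, as the likely explanation of that repetition, that the mouse has spells of ignoring the stimulus, choosing right with probability q regardless of history. Within a spell, two independent choices match with probability q² + (1 − q)², or 0.82 when q = 0.9. Half these trials are errors, so errors disproportionately mark such spells. If spells are long, an error seven trials ago predicts nearly as well as the last, giving flat, positive weights.

Conditioning on state removes this contribution. Infer states with, for example, a GLM-HMM (hidden states, each with logistic stimulus and bias weights), taking steep psychometric curves as engaged. Try a 0.8 posterior threshold. Refit the history regression per state, sorting current and past trials but retaining original lags. Real engaged trials tend toward switching.

Because states are inferred from choices, discarding repetitive runs could also induce switching. Therefore analyse simulated, history-free, state-switching mice identically, report state weights alongside pooled weights, and accept only switching beyond that baseline.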